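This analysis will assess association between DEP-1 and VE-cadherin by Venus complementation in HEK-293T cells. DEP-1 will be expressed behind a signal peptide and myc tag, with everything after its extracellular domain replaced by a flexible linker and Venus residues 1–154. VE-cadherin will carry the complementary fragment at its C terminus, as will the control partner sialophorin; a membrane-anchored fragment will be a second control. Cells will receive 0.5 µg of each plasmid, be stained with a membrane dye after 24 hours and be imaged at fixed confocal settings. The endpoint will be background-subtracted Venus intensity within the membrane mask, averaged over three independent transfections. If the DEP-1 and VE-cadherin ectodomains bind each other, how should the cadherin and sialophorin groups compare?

If I imagine this giving the wrong answer with both controls reassuringly dim, the likeliest failure is a false negative. Sialophorin and the membrane-anchored fragment are both meant to give little signal, so neither tells me whether the DEP-1 fusion can complement anything. I need to trace where each half of Venus ends up.

My first thought is trafficking, since removing DEP-1's intracellular region could change how much reaches the surface. A moderate change would affect both groups alike, because they share the construct, and would shrink the contrast without erasing it. But the replacement covers everything after the extracellular domain, and that includes the transmembrane helix. The signal peptide will send the ectodomain, linker and Venus 1–154 into the ER lumen, and with no anchor the fusion will be secreted.

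VE-cadherin and sialophorin are both type I membrane proteins, so their C-terminal fragments sit in the cytosol. Soluble DEP-1 could bind the cadherin ectodomain perfectly well, in the secretory pathway or at the surface, and the Venus halves would still lie on opposite sides of a bilayer. No flexible linker can bridge that. A little fusion protein might escape translocation and complement in the cytosol, but that signal would not reflect ectodomain binding. The failure follows directly from the construct, so I consider it close to certain.

I therefore expect the cadherin and sialophorin groups to be similar and near background, even if the ectodomains bind. I would rebuild DEP-1 with its own transmembrane helix, or an unrelated one to isolate the ectodomain's contribution, ahead of the linker and Venus fragment. I would then confirm surface expression by myc staining of unpermeabilized cells and include a known partner with a cytosolic fragment as a positive control. Only with that arrangement should binding make the cadherin group brighter than the sialophorin group.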